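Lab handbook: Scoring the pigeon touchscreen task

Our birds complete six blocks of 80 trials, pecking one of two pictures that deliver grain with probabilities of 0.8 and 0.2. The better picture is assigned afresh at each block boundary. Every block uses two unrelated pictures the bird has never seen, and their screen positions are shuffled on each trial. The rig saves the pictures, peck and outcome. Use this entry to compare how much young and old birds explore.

Score this task with the ordinary proportion of lower-valued choices. That measure causes trouble when the same two options exchange payoffs, because a habit of choosing the former winner can survive for dozens of trials after its fitted value has fallen, and so pass for exploration. Here the former winner leaves the screen when its block ends, and neither position is consistently better. No old favourite remains to inflate the count.

1. **Remove trials without a peck, and record how many there were.** An omission says nothing about which picture was preferred, although frequent omissions can reveal poor motivation.

2. **Start both pictures at the same value in every block.** The bird has no reward history with either one, so values from the preceding pair should not carry over.

3. **Fit the standard learning model.** Update the chosen picture with Q ← Q + α(r − Q), where r is 1 for grain and 0 otherwise, and use P(A) = logistic(β[Q(A) − Q(B)]). This estimates value from the rewards the bird actually received. Plot predicted and observed learning curves together to check the fit.

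4. **Extract the values from before each peck.** Values taken afterwards contain an outcome that the bird could not have known when choosing.

5. **Choose one scoring window in which both age groups have levelled off.** Early in a block the values are close, so their ordering means little. A shared window also keeps the groups comparable.

6. **Divide lower-valued pecks by all scored pecks for each bird, excluding exact ties.** Tied trials have no lower-valued option. Keep both counts, because they determine how precise the proportion is.

7. **Compare ages using a binomial mixed model with a random intercept for bird.** Pecks from one animal are not independent. Report the group difference in exploration score with its confidence interval.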